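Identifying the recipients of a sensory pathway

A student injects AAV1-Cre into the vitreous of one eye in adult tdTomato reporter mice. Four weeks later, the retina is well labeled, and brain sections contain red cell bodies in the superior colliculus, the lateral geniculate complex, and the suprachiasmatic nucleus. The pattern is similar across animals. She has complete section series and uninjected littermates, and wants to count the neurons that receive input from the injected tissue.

These cells can be counted as putative retinal recipients in the ordinary way.

Suprachiasmatic labeling would deserve suspicion after an injection into the cerebellar nuclei. From there, AAV1-Cre can directly infect parabrachial neurons despite a contained injection spot, probably by flowing along the superior cerebellar peduncle. Those neurons label their own targets, producing reuniens cells, amygdala fibers, and possibly suprachiasmatic cells that can be mistaken for cerebellar connections.

Here the virus went into the eye. No fluid was deposited near the peduncle, so that route is absent, and grading parabrachial infection would add nothing. Conventional tracing has also firmly established all three regions as retinal targets. The analysis proceeds as usual.

1. Examine each injected retina. Confirm that ganglion cells are labeled, and note damage or patchy coverage, since both affect the downstream counts.

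2. Image the uninjected littermates with the same settings to establish how much reporter expression occurs without virus.

3. Follow the labeled axons through the optic chiasm and tract. In mice, collicular and geniculate input is mainly contralateral, whereas the suprachiasmatic nucleus receives substantial input on both sides.

4. Outline each region using a counterstain and an atlas, so that the red signal does not determine the boundaries.

5. Count cell bodies in regularly spaced sections. Use optical sections and a nuclear stain to separate somata from the bright retinal terminals around them.

6. Summarize the counts by region and side, treating each mouse as one replicate. Report the dose and survival time alongside them.

Transsynaptic labeling reaches only some connected neurons, so the counts underestimate the full recipient population, and an unlabeled cell may still receive retinal input. With that routine qualification, the student can report the suprachiasmatic cells together with those in the colliculus and geniculate complex.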